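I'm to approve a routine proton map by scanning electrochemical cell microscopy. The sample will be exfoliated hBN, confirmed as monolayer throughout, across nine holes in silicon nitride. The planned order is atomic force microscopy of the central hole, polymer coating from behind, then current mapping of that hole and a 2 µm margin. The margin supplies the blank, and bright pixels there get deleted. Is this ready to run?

I'd normally worry about thicker patches suppressing the signal, but the layer count is settled.

What bothers me is deciding that a reading is false purely from what lies directly below it. Something that passes through a sheet can still move sideways, wherever there is space between sheet and support.

Here a wrinkle could lead protons from the margin to any nearby hole, probably through trapped water. We'd delete the strong examples as leaks and average the faint ones into an inflated blank. Our topography couldn't put us right, since it covers one hole and precedes the coating, which makes new wrinkles.

So it isn't ready. Connected wrinkles can conduct over sound nitride, and although the evidence is slim, I need to look before deleting anything. I'll move height and adhesion imaging to after coating and extend it to all nine holes. The blank will come from flat margin away from ridges and rims. Bright pixels that follow a ridge to a hole stay in as probable transport, and the rest get investigated for leakage or damage.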